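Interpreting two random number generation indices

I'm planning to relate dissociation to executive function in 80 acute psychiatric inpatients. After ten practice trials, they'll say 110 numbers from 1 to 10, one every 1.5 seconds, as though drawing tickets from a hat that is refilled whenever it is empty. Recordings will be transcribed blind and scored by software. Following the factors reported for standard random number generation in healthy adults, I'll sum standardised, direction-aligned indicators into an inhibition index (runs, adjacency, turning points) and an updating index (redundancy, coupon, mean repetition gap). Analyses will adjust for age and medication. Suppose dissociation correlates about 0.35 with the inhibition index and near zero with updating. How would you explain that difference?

My first thought is that dissociation goes with trouble suppressing habitual counting while sparing working memory. But I'm stopped by the instruction. A hat refilled only when empty describes drawing without replacement, whereas the standard task has each ticket returned after every draw. A compliant patient will produce eleven shuffled sets of ten.

What does that do to the updating indicators? Each number appears eleven times, so redundancy is zero. Every set contains all ten numbers, so coupon is at its minimum of about ten, and mean repetition gap is also about ten. For patients who comply, all three are essentially fixed by the rule. Others will lose track, which may reflect memory, but their scores will be mixed with misunderstanding or ignoring the hat. Standardising will just magnify whatever variation remains. Runs, adjacency and turning points depend on order, which stays largely free to vary.

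I also wonder whether healthy factors transfer to acutely ill patients. They might shift somewhat, but illness would have to reorganise them substantially to explain this contrast, while the instruction directly constrains exactly the three indicators showing nothing.

So I'd explain the difference most readily as a product of the instruction, and wouldn't infer spared updating. The 0.35 would tentatively link dissociation to more stereotyped sequencing, assuming higher scores mean worse performance. Before recruiting, I'd change the wording so that each ticket goes straight back into the hat, and add a separate updating task. With existing recordings, I'd check for cycles of ten and compressed scores.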